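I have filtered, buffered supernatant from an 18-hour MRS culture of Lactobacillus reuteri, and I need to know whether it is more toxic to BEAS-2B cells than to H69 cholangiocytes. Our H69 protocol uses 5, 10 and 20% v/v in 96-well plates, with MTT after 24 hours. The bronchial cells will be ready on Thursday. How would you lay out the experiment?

Go much lower. Expect plain MRS to halve the signal near 3% in BEAS-2B, versus around 30% in H69, although your cultures may differ. Broth would probably dominate all three doses in BEAS-2B, making even matched controls uninformative.

Mix 80 µL of uninoculated, pH-matched MRS with 1,920 µL of medium, then dilute twofold down to 0.0625%. Prepare supernatant likewise, and put both series on both lines. Compare lines only where broth preserves about 90% of each one's untreated, blank-corrected signal, using the ratio of supernatant viability to broth viability.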